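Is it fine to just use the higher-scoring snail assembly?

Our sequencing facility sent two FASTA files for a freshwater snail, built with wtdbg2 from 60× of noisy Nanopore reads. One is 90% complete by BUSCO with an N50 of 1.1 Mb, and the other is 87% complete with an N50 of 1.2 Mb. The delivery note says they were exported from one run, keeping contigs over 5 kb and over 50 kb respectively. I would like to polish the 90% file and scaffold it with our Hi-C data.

Yes, go ahead with that one.

A lower-scoring draft deserves a closer look when it was built from different read overlaps. In particular, separate wtdbg2 runs with ordinary and homopolymer-compressed seeds can each recover genes and connections that the other misses. In that case you would check the BUSCO lists gene by gene, and perhaps merge the drafts, before throwing one away.

Your delivery note rules that out for these files. They come from one run, and every contig over 50 kb is also over 5 kb, so the smaller file is wholly contained in the larger. It cannot contribute a new gene or bridge a gap. Its N50 is higher only because short contigs were removed from the calculation, and its completeness is lower because some of those contigs carry genes.

Polish the 90% file, adding short-read polishing if you have the data, and purge haplotigs according to your read-depth histogram. Confirm that completeness survives the purge, then scaffold and review the contact map for misjoins.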